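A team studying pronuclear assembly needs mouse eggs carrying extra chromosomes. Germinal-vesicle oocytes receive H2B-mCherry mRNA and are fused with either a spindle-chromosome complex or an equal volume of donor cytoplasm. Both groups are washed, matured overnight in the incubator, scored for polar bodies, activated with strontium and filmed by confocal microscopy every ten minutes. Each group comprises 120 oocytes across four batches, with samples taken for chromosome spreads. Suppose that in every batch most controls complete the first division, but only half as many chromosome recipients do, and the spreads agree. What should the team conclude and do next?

A halving in all four batches is unlikely to be chance, and the spreads argue against polar bodies simply being missed. Both groups share the mRNA, fusion and added cytoplasm, so those alone cannot explain it. Imaging damage is excluded because filming starts afterwards. Something about receiving the complex impairs the first division.

It does not follow that chromosome number is responsible. Spindle transfer ordinarily places a metaphase complex into an enucleated egg at the same stage, where it only has to remain arrested until activation. Here it enters a prophase cell that retains its own nucleus, and must then pass through the whole of meiosis I. The donor spindle may disassemble, persist separately or merge with the host's, and poorly attached chromosomes could hold the checkpoint on. If the donor was at metaphase II, its chromosomes also lack the bivalent arrangement suited to that division. The complex further brings concentrated spindle proteins and cell-cycle regulators that an equal volume of cytoplasm does not match. Stage mismatch is a plausible cause, though these data cannot separate it from the other effects.

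For a study of pronuclei, the greater risk lies in the eggs that succeed. Doubling the input would restore numbers, but the survivors may be those that expelled donor chromosomes or had permissive checkpoints. Their pronuclei could differ from controls through selection alone. Dissecting the arrest would be a separate project, and nothing in the stated aim requires the extra chromosomes to experience meiosis I.

The team should conclude only that this transfer into germinal-vesicle oocytes impairs maturation, and move the fusion later. Injected oocytes should mature first, then receive a metaphase II complex or matched cytoplasm before strontium activation. Because fusion can itself activate eggs, the first batch's spreads should be taken just before strontium, confirming continued arrest and the added chromosomes before the other batches are committed.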